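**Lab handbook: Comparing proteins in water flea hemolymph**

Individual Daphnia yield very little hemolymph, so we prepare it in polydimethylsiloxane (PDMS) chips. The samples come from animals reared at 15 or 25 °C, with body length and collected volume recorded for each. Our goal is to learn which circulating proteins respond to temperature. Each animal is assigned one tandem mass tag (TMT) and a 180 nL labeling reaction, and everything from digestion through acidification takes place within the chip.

Each animal's signal comes from the tag attached to its peptides, so leftover reagent must be inactivated before samples meet. Hydroxylamine normally does this, and it is still fine when quenching and acidification happen in tubes. Within PDMS, however, following it with formic acid can leave channels dark and blocked by bubbles. Steps 4 and 5 are the essential changes.

1. Treat the channels for an hour with 0.01% dodecyl maltoside, then rinse and dry them. An albumin coating would consume tag and sharply reduce protein identifications.
2. Digest without protease inhibitors, which would leave more missed cleavages.
3. Make up TMT in 10% acetonitrile with 100 mM triethylammonium bicarbonate (TEAB) at the last moment, and label for an hour. The reagent hydrolyzes in water, but pure acetonitrile would be lost through the walls.
4. **Quench with 60 nL of 200 mM Tris at pH 8.** This supplies 50 mM primary amine to capture free tag and avoids the bubbling and darkening despite the TEAB. For other volumes, multiply the volume present by the target concentration, then divide by the difference between stock and target concentrations.
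5. **Keep the chip shaking for one hour.** The liquids may need 20 minutes just to mix, so hydroxylamine's quarter-hour timing does not transfer.
6. Bring the reaction to 5% formic acid with 240 nL of 10% stock, allowing room for 480 nL altogether. Warm to 40 °C for 55 minutes if acid-cleavable surfactant needs degrading. Otherwise, a shorter wait may do.
7. Pool the samples and pass them over C18 to remove salts.
8. Set TMT as a variable modification in the search and tally fully labeled matches, because a tagged peptide can still have unlabeled sites.

The warning about hydroxylamine rests on visual observations from one platform, and this recipe may not be the best possible. Qualify each new chip design by imaging a blank at every stage. Should it bubble or darken, repeat once without quencher and once without TEAB. Also challenge a spare reaction with unlabeled peptide after step 5, and use more Tris or more time if that peptide gets labeled.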